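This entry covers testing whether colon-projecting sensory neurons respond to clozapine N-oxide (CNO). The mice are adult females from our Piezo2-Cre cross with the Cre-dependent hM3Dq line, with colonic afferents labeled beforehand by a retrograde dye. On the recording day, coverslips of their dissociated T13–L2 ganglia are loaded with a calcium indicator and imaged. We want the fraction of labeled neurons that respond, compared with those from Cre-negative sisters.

Living females of this genotype develop dyspnea or die after CNO, and neither low doses nor intrathecal injection has solved this. Work in intact females therefore requires expression limited to colonic afferents. Here the drug reaches only cells on a coverslip, so use the existing cross and ordinary bath application.

1. Collect ganglia from euthanized donors that have never received CNO. The assay needs no dosing in life.
2. Mark dye-positive cells before stimulation, so that their responses cannot influence selection.
3. Record a stable baseline and apply vehicle. This reveals responses to flow, which matter in mechanosensitive cells.
4. Apply CNO at the usual bath concentration, typically 1–10 µM, and then wash. Activation of hM3Dq raises intracellular calcium through Gq.
5. Finish with high potassium to identify viable neurons, since dead cells would dilute the responding fraction.
6. Treat Cre-negative cultures identically to detect effects unrelated to the receptor.
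7. Divide labeled CNO responders by labeled viable neurons for each mouse. Compare genotypes using these values, because cells from one donor are not independent.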